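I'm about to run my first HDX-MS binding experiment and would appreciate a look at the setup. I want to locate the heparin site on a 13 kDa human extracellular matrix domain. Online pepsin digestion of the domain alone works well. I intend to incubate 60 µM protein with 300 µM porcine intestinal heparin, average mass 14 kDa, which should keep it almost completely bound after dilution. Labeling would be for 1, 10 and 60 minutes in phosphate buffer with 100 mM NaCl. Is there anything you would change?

What stands out is the 14 kDa chain mass. Heparin that long can hold several copies of your domain through rather unselective charge contacts, and it may aggregate them. Even at 1:1, you risk apparent protection of the entire domain and heavy peptide loss. Your occupancy estimate accounts for neither.

The main change is to reverse your ratio and start with five proteins to each chain.

First, set up 5:1, 2:1 and no-heparin tubes. To get heparin in mg/mL, multiply micromolar protein by chain mass in kDa, then divide by 1000 times the ratio. For you, 60 × 14 / 5000 gives 0.168 mg/mL, and the 2:1 tube takes 0.42 mg/mL.

Second, make sure the complex forms in your actual labeling buffer, for instance by looking for earlier elution on a size-exclusion column. Your NaCl will weaken binding, so you may eventually need more heparin.

Third, add a 20-second point. With much of the protein unbound, the difference could fade before your first minute.

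Fourth, try all three tubes with deuterium before the full run, since a plain digest cannot tell you whether everything is protected. Compare coverage, uptake and envelope shapes. Examine any double envelope before taking its centroid, as it could indicate aggregated or tightly bound protein, or a mixture of free and bound forms.

Fifth, settle on the smallest heparin dose that repeatedly protects a limited region while preserving your peptides. Go down if the whole domain responds or peptides drop out, and edge upward if nothing responds.

Finally, trust regions that show up at low heparin and deepen with more, especially on a positive surface. Protection confined to higher doses, or to neutral or disordered stretches, may be indirect. Don't rule out unchanged regions, and confirm your best candidate with mutants.

This advice rests on little data, and other groups have had mixed outcomes, so use the pilot to see whether it holds for your domain.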